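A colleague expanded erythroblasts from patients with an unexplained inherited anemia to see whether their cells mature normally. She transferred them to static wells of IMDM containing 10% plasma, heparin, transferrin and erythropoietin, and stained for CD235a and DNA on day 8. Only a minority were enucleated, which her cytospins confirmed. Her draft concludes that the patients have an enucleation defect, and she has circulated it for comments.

The conclusion is premature, because healthy erythroblasts can also reach only about a quarter enucleated under these conditions. IMDM departs from blood in salts and nutrients, and plasma supplementation does not remove the limitation. In human plasma-like medium (HPLM), healthy cultures can exceed half by the same day and contain more cells.

She should grow at least three patients' cells, alongside healthy controls, in both IMDM and HPLM. Every well should start at the same density with 500 µg/mL holo-transferrin, 3 U/mL erythropoietin and 2% human serum, and be fed on days 3 and 6. On day 8, she should multiply the viable count, excluding free nuclei under about 7 µm, by the CD235a-positive, DRAQ5-negative fraction, then divide by cells seeded.

A shortfall against controls that persists in HPLM would support a cellular defect. The evidence for HPLM is thin, and these patients' response cannot be assumed. Meanwhile, her draft should tie the rate to its medium and day and acknowledge IMDM as a likely contributor.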